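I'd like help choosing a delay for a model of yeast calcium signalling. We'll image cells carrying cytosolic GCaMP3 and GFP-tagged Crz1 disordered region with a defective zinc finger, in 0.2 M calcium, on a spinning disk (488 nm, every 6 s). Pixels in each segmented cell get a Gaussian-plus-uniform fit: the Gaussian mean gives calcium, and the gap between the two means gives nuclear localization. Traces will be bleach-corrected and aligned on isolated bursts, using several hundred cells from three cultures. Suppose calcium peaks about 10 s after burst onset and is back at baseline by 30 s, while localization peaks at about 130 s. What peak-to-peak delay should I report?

With both reporters in one channel, I'd first ask whether the fit could turn calcium into apparent localization. A uniform brightening shifts both means and largely cancels in their gap, although imperfect separation could distort that gap during a burst. But your calcium signal is gone by 30 s, about 100 s or 17 frames before localization peaks, and optical crosstalk is instantaneous. In the other direction, nuclear import may lower the cytosolic mean slightly, but too slowly to move the sharp calcium peak much.

I'd also compare the measurement speeds with the delay. GCaMP3 responds in roughly a second or less, and 6 s sampling places each peak to within about 3 s, although the broader localization peak will be less precise. Even if the indicator saturated, the calcium peak would remain within that short burst. These errors are small beside two minutes, which is a reasonable time for dephosphorylation and nuclear transport to play out.

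Report a peak-to-peak delay of about 120 s, from 130 minus 10, with uncertainty of at least a frame. Describe it as the delay for this Crz1 disordered-region reporter in 0.2 M calcium, and have your model reproduce it as the interval between peaks, since import begins earlier.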